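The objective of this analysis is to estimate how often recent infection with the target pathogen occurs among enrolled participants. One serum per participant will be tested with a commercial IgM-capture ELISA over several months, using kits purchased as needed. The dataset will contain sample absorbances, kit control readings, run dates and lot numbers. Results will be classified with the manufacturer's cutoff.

Every run will carry a negative serum and an independently confirmed, consistently weak-positive serum containing pathogen-specific IgM. Participant negatives will count only when the latter tests positive alongside them. All other runs will be repeated before estimating prevalence. Incoming lots will first be screened against 8 to 10 known sera of varying reactivity.

We require this because kit positive and cutoff controls may be surrogates, such as biotinylated IgM, whose signal needs neither antigen nor detection antibody. Failure of either reagent could therefore produce passing controls and zero apparent prevalence in any population.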